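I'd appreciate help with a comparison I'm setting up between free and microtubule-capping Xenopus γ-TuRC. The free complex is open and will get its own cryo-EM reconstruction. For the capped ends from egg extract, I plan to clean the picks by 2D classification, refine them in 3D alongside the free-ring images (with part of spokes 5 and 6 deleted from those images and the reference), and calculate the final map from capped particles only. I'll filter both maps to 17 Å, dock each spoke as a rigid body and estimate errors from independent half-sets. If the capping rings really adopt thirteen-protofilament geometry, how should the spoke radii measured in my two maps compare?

A thirteen-protofilament microtubule places its tubulin centres roughly 10 to 11 nm from the axis, so a matching ring must hold its γ-tubulins at about that radius. The open complex is wider and asymmetric, with the later spokes splayed outwards by up to a few nanometres. Rigid-body docking at 17 Å can readily detect shifts of that size.

Refining alongside open rings might seem likely to pull the capped structure open. However, the free images only help establish orientations and contribute no density to the final map. Alignment errors could blur a closed ring, but are unlikely to shift well-defined spokes by nanometres. Your deletion provides a check, since recovery of the missing parts of spokes 5 and 6 must come from signal in the capped particles.

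Measured at the γ-tubulin positions about a consistently defined axis, the capped map should therefore show smaller, nearly uniform radii of roughly 10 to 11 nm. The free map should show larger, more variable radii, with the greatest differences towards the end of the spiral, well beyond your half-set errors.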